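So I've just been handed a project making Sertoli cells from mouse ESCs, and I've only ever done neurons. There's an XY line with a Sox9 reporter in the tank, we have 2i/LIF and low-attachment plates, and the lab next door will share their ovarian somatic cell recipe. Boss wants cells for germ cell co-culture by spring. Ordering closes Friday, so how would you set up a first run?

I'd use next door's recipe to make gonadal progenitors, then add 20 µM IWR-1 at the last stage to inhibit WNT and push them male. The early steps are shared, but ovarian conditions feminise even XY cells. The male switch is the less established part, so make the first run a small comparison.

Start with 42 hours on fibronectin in N2B27 with 20 ng/mL activin A, 12 ng/mL bFGF and 1% KSR to make epiblast-like cells. Aggregate about 30,000 per low-attachment U-bottom well in their base medium and call that day 0. Follow their doses, typically two days of about 14 µM CHIR with 1 ng/mL BMP4 and EGF, then retinoic acid, SHH and PD0325901 with the same BMP4 and EGF.

On day 4, wash out the PD0325901, which blocks FGF signalling, and change to 20 ng/mL BMP4 and 2 ng/mL FGF9. Keep that BMP4 despite its pro-ovarian role in embryos, since Sertoli-like cells form in its presence. Run four arms, with and without 20 µM IWR-1, each in 10% or 15% KSR from day 0. I'd bet on IWR-1 with 10%. The customary 2 µM may be too little. Allow 24 wells each.

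Run flow on days 6, 8 and 10, expect a minority of positives, and sort Sox9-high, PDGFRα-negative cells around day 8. Sox9 also marks neural, cartilage and PAX8-positive supporting-like cells, so check sorted cells for Nr5a1, Gata4, Amh, Dhh and Pax8, with Foxl2 for ovarian drift and E13.5 testis as your standard. If Nr5a1 is missing, titrate CHIR. If Foxl2 dominates, try starting IWR-1 a day earlier.

By Friday, order those factors and inhibitors, fibronectin, KSR, their base medium, Accumax, DNase, primers and antibodies to SOX9, GATA4, AMH, FOXL2, PAX8 and PDGFRα. Thaw the line now and check mycoplasma and karyotype, since XY lines can lose the Y. Ask to shadow a run next door, with their line alongside yours as a control.

If you have no Amh-positive cells after three runs, get the co-culture going with primary Sertoli cells from week-old mice while you keep optimising.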